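Copper and zinc go back into the stripped enzyme SOD1, and full activity returns. Meanwhile its cysteines can become oxidised, which may explain why it stops aggregating, though the metals get the credit.

Or heat a biaryl bearing two facing methylthio groups with thiolate, intending only to remove the methyls. You can lose a sulfur and close a ring, with little warning from NMR. In each case, the conditions reach further into the molecule than intended.

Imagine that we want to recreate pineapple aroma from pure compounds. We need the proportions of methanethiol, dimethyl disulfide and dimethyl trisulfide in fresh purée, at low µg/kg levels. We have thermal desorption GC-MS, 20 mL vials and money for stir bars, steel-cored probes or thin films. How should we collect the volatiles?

We too must expose a susceptible group to something that might do more than we ask, and leave us identifying the by-product. Methanethiol is our cysteine, steel perhaps our copper, and extra trisulfide our unwanted ring. Our recipe could end up short of thiol and heavy in polysulfide.

A promising coating is no guarantee: even carbon-containing probes on steel cores can miss methanethiol outright. Nobody has proved that oxidation is responsible, and results vary by laboratory. Start with a thin-film SPME device and one glass-jacketed PDMS bar above 3 g of unstirred purée. Give them 150 minutes at 40 °C and desorb them together. Before trusting the proportions, spike only methanethiol, near 10 µg/kg, and check that its peak alone grows.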